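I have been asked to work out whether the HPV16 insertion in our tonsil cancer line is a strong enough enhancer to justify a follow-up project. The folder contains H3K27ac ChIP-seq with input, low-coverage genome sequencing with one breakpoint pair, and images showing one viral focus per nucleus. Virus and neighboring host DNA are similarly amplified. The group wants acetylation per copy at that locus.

Viral ChIP reads pool from every copy in the cell, so my enrichment will be an average. A silent virus-only tandem array could dilute it despite the lone focus, lone breakpoint pair and similar amplification. I will first request two-color fiber-FISH, scoring fibers without flank too, and a Southern blot with an enzyme cutting HPV once. The junction bands' signal share times total copies estimates the alternating virus-host copies. To judge this particular enhancer, I will use ChIP/input on junction-spanning fragments and flanking DNA.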